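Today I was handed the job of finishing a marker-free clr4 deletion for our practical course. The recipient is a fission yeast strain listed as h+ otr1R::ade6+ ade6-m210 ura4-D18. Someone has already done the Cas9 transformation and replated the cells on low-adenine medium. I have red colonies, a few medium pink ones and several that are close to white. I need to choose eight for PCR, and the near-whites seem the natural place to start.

What should a correct deletion look like here? That depends on the native ade6 allele. If it were ade6-DN/N, I would expect clr4∆ to be distinctly pink, and going for the lightest colonies could lead me past the deletions to cells with unrelated chaperone, transcription or pigment defects.

The genotype says ade6-m210, however. With that missense allele, clr4∆ has so little color that people often call it white. The concern does not apply, and I have no reason to favor the medium pinks.

I will pick eight faint pink to near-white colonies, streak them to singles, and run PCR across the clr4 locus with the untransformed parent as a control. Then I will sequence the junction in the positives and freeze two independent clones.

Reports of the exact shade do not all agree, so I will check it on our medium by putting the parent and a known ade6-m210 clr4∆ reporter strain on the restreak plate. Color chooses what I test, and the PCR will establish which colonies have the deletion.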